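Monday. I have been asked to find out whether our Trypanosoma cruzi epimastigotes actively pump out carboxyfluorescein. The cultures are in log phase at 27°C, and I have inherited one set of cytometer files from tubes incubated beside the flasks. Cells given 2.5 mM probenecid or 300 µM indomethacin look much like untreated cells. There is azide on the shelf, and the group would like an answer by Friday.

Writing "no active transport" from these files could be a false negative. The temperature that suits growth may leave controls exporting too slowly to separate from blocked cells. An inhibitor that barely registers at 27°C can shift a third to a half of the population at 37°C. So my main change is to assay at 37°C, with duplicate tubes at 27°C to describe transport at insect temperature.

The inherited doses are also low. I will titrate around 7.5 mM probenecid and 600 µM indomethacin in RPMI, and add 200 µM MK-571 as a reference. For energy dependence, I need an hour's pretreatment with 40 mM azide, keeping those cells and their controls in glucose-free PBS throughout.

Each million cells gets 5 µM carboxyfluorescein diacetate for 30 minutes, a spin, and 30 minutes in prewarmed dye-free medium, with transport inhibitors in both incubations. Then I chill them, gate at the matched control's 95th percentile and subtract its positive percentage. I also need post-loading aliquots to catch unequal uptake, and viability checks at 37°C.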